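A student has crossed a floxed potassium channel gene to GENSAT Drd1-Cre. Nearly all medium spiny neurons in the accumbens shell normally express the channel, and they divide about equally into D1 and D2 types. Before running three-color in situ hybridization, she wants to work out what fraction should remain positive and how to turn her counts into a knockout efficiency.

Suppose a fraction r of one cell type retains expression. Those cells score positive at the Cre-negative rate, C. The rest score at the germline-null rate, N, which can be about a fifth. The observed fraction is therefore K = rC + (1 − r)N, giving r = (K − N) / (C − N).

Predicting half assumes no background and untouched D2 neurons. Yet limited evidence shows that this driver can deplete most shell D2 neurons too. Stain all three genotypes together and solve separately for each type. Selectivity requires r near zero in D1 and near one in D2.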